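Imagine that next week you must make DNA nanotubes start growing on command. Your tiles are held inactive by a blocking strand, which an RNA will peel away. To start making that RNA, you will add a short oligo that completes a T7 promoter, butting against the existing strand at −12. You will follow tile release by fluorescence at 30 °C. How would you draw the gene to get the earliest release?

Many of you will keep the template strand whole, since the polymerase reads it. That puts the nick in the non-template strand, where it slows transcription, and your tiles take about twice as long to come free. Draw it the other way, with a continuous non-template strand and an oligo that finishes the template strand. Then run both versions with your own transcript and compare onset and half-time, because their final signals may look alike. Save the non-template nick for when you want a delay. For next week, nick the template.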